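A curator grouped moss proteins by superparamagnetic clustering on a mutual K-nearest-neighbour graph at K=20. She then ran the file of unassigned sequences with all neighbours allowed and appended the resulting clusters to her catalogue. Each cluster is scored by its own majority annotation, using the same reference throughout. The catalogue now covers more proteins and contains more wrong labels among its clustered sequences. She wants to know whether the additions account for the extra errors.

Start from how an error comes about. Similarities determine edges, edges determine clusters, and each cluster's members determine its label. With a fixed reference, a protein's score can change only if its cluster changes.

Every protein clustered in either version is shared, gained or lost. Counting errors in each group gives:

Error change = change among shared + errors among gained − former errors among lost.

When a whole collection is reclustered at much larger K, established families acquire edges too, and the first term can dominate. That is the case that calls for raising K in stages and freezing earlier assignments.

Here, however, the second run contained only unassigned sequences. No established cluster could gain an edge, lose a member or change its label. The first and third terms are therefore zero, leaving:

Error change = errors among gained.

The ordinary reading is correct, and the additions account for all the extra errors. The curator can simply score the appended clusters and keep them if their accuracy suits her catalogue.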